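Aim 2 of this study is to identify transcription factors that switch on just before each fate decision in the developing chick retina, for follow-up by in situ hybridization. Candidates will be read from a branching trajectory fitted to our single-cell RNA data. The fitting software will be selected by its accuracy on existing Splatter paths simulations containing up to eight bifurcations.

Because the candidates depend on the software chosen, we will first verify the simulations. Heavily branched Splatter trees can bring non-adjacent segments together, handicapping programs unequally and distorting selection. For each tree, we will compute the proportion of nearest-neighbour edges between branches lacking a shared branchpoint, in normalized and embedded data, and check this unvalidated measure visually. Selection will use only branching levels where that proportion is low, and will be repeated on equally screened PROSSTT trees. Candidate genes will come from a program that performs well in both comparisons.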